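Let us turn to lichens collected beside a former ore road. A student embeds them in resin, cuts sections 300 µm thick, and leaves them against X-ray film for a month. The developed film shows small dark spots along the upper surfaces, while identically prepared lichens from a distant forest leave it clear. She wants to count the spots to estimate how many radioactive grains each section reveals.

She can go ahead and count them. Sections this thick cause trouble in high-voltage gas detectors, where surface air pockets can imitate weak grains and you must check whether each signal stays steady over time. But she used film, which involves no applied voltage to drive such discharges. So she sets a background level from her control, counts the distinct spots above it, and matches them to the section. She reports detectable grains per unit area, along with thickness and exposure time, recognizing that faint or buried grains may be missed.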